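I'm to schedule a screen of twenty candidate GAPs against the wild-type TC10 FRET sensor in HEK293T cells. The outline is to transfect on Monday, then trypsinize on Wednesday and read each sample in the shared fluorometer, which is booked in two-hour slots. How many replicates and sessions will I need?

Before counting, I notice that every sample gets handled alive right before its reading. Cells can change state within minutes of that. BeHAPe cells, used for electrical recording, bulge with membrane blebs just from resuspension and pipetting.

My equivalent is lifting the cells, which alone takes this sensor from almost fully active to baseline. I'd be looking for decreases from the floor, and replication would only give me twenty reproducible negatives. Identical timing wouldn't rescue them.

So the GAPs must be measured in attached cells, and suspensions can wait for a GEF screen. I'll book the bottom-reading plate reader for three independent transfections, each read at 48 hours on coated plates. Every plate gets a blank, sensor alone, active and inactive mutants, Rap1GAP1 as a negative control, and p50RhoGAP, which must lower the ratio for that replicate to count.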